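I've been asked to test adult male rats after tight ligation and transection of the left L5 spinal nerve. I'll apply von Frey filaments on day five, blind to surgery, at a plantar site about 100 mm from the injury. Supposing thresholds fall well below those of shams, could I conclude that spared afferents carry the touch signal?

I'd be identifying a pathway by elimination, which works only while the eliminated one stays disconnected. Severed peripheral axons grow back. In this model they can slip around an intact ligature as a translucent strand, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. At that stage I'd have to test or interrupt the route before crediting spared fibers alone.

But growth takes time. At a generous 4 mm/day, five days gives 20 mm, leaving the fastest axons some 80 mm short of my filament. Nothing I press on can contain a regenerated L5 ending.

So yes, spared afferents would be carrying the signal from the skin, whatever made the pathway more sensitive. I'll run the ordinary test and report it that way.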